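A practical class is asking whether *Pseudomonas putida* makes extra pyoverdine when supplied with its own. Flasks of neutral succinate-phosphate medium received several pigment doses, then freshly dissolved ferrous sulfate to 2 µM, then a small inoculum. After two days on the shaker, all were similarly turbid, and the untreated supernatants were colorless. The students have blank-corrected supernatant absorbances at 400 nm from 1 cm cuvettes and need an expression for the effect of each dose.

Pigment in a flask comes from the supplied dose, D, and net synthesis, S(D), both in µM. Each micromolar contributes about 0.019 absorbance units, so:

A(D) = 0.019 × [D + S(D)]

Rearranging gives S(D) = A(D)/0.019 − D. The treatment effect is synthesis beyond that of the untreated culture:

E(D) = S(D) − S(0) = [A(D) − A(0)]/0.019 − D

Interpreting E becomes difficult when S(0) is large. That can happen with dilute ferric chloride in neutral phosphate, where controls are starved of iron. Supplied pyoverdine then eases starvation, potentially making E negative despite an inducing effect.

Here the flasks received fresh ferrous sulfate after the pigment, and the controls grew without coloring. S(0) is therefore small, and there is no heavy background production to conceal a response. The ordinary subtraction stands.

The students should calculate E for each dose and estimate its uncertainty from replicate flasks. Values clearly above zero mean that the addition increased synthesis under these conditions. Endpoint absorbances alone cannot identify the mechanism.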